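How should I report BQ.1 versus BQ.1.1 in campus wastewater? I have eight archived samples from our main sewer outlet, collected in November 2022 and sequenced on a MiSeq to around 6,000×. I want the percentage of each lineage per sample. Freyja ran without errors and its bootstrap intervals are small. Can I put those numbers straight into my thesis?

Refit them first. Freyja represents each lineage with a single barcode, while your campus viruses probably had additional mutations, possibly shared across that parent-child boundary. This can transfer abundance in either direction, even at 6,000×. Bootstraps reuse the barcodes, so they miss the bias.

Feed WEPP your reads, primer positions, reference and a full, lineage-labeled mutation-annotated tree covering late 2022. It selects and quantifies individual haplotypes. Afterward, add these up as BQ.1.1 with its descendants versus all remaining BQ.1, resolving aliases. If indistinguishable haplotypes fall on both sides, report the combined share.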